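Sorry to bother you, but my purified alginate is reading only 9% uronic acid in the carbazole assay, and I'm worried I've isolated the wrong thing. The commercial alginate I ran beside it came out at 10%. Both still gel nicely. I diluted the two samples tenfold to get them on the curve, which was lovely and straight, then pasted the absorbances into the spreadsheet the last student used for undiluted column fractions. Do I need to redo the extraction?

No, keep your extraction. The spreadsheet was set up for undiluted fractions, so it is almost certainly missing your tenfold dilution. Putting that back gives about 90% uronic acid for your sample and 100% for the commercial alginate, which is just what you'd hope for. The commercial material reading equally low points to the calculation, and the gelling is good independent evidence that you have alginate.

You can confirm this by working one sample through by hand. Subtract the blank, read the concentration from your standard curve, multiply by ten, and divide by the concentration of the solution you originally weighed out. For example, if you dissolved 1 mg/mL and the diluted sample reads 90 µg/mL, the original contained 900 µg/mL of uronic acid, or 90%. While you're there, check that the sheet uses your own slope, intercept and sample weights, since the last student's may still be typed into the formulas. Then save a copy with a labelled dilution factor column so it can't catch anyone again.

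If the hand calculation still gives 9% with the dilution included, look for a tenfold slip in the standard stock or the units. Making a fresh standard and rerunning both samples would settle that without touching the extraction.

When you report the result, treat the absolute percentage as approximate. Carbazole gives different colour yields with mannuronic and guluronic acids, and both differ from the usual glucuronic or galacturonic acid standards. Alginate powder also commonly holds 10 to 15% moisture, and sodium contributes to its weight, so a reading of 100% doesn't mean perfect purity. Name the standard you used, say whether the weights were corrected for moisture, and give the commercial value alongside yours. A result at about 90% of the commercial reference is a good one, and you can carry on with the material you have.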